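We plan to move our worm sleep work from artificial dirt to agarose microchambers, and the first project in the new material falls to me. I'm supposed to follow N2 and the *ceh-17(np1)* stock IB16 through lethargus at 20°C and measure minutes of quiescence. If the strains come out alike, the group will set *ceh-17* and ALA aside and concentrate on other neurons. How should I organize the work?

The outcome I'd have trouble trusting is a match. During undisturbed lethargus in artificial dirt at 20°C, IB16's background disguises a deficit. Once outcrossed, the mutant is less quiescent, with briefer sleep and longer spells of movement. I can't assume that the same masking occurs in agarose, or that it doesn't, so my design has to find out.

First, I'll run allele-specific PCR for *fln-2(ot611)* on the mutant and our N2. IB16 harbors this nonsense allele, and I need a crossing partner without it. It is only a suspect in the masking, so I won't trust a line merely because it tests negative.

Second, I'll record at one image per 2 seconds. Movement between images of less than 1% of body size will count as quiescence. Any quiescent stretch over 6 seconds will be a sleep bout, and whatever remains will be motion bouts.

Third, I'll match every sleep bout to the motion bout leading into it. I'll fit sleep duration against motion duration, allowing for repeated bouts from each worm, and ask whether the slope is positive and whether it differs between strains. In artificial dirt, wild type rests longer after moving longer, and neither stock nor outcrossed mutants detectably do. I'll check that N2 shows this relationship in agarose too. The analysis uses the same movies, so I can have it generations before the crosses finish.

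Fourth comes the step that makes the totals interpretable. Either *ot611* or a flat relationship with normal totals is reason to backcross, so IB16 already qualifies. I'll cross it repeatedly to wild type free of the allele and recover a line homozygous for *np1* with *ot611* gone.

Last, I'll record that line, IB16 and wild type together in agarose. If only the outcrossed mutant has low totals, the masking extends to our chambers. Until I have that comparison, *ceh-17* and ALA stay in the project.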